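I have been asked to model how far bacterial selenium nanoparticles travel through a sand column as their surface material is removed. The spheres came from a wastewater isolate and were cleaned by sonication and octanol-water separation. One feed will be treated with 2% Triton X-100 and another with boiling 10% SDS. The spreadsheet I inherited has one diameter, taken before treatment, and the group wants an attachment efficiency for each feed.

My filtration model needs a diameter, so any unnoticed aggregation will contaminate the attachment efficiency. Can I reuse the starting value for Triton because it is mild? No. It leaves more of the lipid-rich cap than boiling SDS does, yet may clump the spheres more. Nor can I reuse it for SDS, where outcomes range inexplicably from no clear change to progressive growth, even for one strain.

Above all, then, I need each feed's own diameter, polydispersity and zeta potential in water. I will also survey several electron microscopy fields, because singles and clusters can coexist. If polydispersity is high, I should not put one light-scattering diameter into the model.

I will split three independent batches and read everything in triplicate. Each supplies an untreated control, a Triton portion held at 27°C for 20 minutes, and SDS portions boiled for 0, 10 and 30 minutes. All get the same purification and two water washes.

Size cannot tell me how much cap remains, so I will pellet and resuspend each portion, assaying its supernatant separately. Carbohydrate gets phenol-sulfuric acid at 490 nm directly on the particles, with chemically made selenium nanoparticles added to the sugar standards to match each background. For protein, I will spot particles on filter paper, rinse with methanol, stain with Coomassie, destain, and read the eluted dye against albumin at 595 nm. Lipid gets a 2:1 chloroform:methanol extraction and sulfo-phospho-vanillin at 540 nm against oleic acid, which overlooks saturated fatty acids. With everything per milligram of dry particles, removal is 1 − treated/untreated.

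Laboratories have not all seen the same behavior, so my controls must show whether it applies to this isolate. Only then will I fit the columns, using each feed's measured size and composition.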